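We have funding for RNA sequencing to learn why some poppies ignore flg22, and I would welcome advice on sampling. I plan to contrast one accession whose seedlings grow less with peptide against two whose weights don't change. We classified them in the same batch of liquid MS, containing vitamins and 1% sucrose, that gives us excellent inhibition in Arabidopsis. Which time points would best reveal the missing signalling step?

The usual approach is to accept those labels and sequence both groups, but your accessions may have no missing step. Responsive poppies can grow normally with flg22 when supplied with 1% sucrose. Since Arabidopsis stays sensitive on sugar, its behaviour cannot validate your classification. I would settle that first.

1. Germinate all three accessions on solid MS for two to five days.
2. Transfer them to wells holding 500 µL of sucrose-free MS with vitamins, pH 5.7, plus water or 5 µM flg22.
3. Run a matching set with 1% sucrose, using the same MS strength and replacing neither medium. Sugar's role rests on limited evidence, and this tests it directly.
4. Allow five to seven days at 23–25 °C with 16 hours of light daily. Weigh at least eight seedlings per condition, and repeat independently.
5. Compute 100 × (1 − mean treated weight / mean mock weight) separately by accession, medium and experiment. Roughly 25% is a normal poppy response.

If all three respond alike without sucrose, describe the original contrast as medium-dependent and rethink the sequencing question. If one stays unaffected, check its root oxidative burst with Amplex Red before choosing time points.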